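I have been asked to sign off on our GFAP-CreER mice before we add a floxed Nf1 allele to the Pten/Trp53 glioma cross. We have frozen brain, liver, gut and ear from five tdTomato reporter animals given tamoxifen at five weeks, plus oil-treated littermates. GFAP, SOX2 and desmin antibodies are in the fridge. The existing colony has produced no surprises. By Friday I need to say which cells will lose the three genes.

I need CD31 too, since none of those antibodies identifies endothelium. At least one GFAP-CreER line recombines in a few skin endothelial cells. That produces no vascular lesions with Pten/Trp53 loss, yet almost always produces angiosarcoma when Ptpn12 goes too. Our uneventful colony therefore cannot clear a new combination. Starting with ear, I will locate CD31-positive vessels and inspect their lining for tdTomato by confocal microscopy, comparing against the oil controls. Excluding 0.1% labeling takes about 3,000 endothelial cells, all negative, spread across mice. Positives would flag a risk without proving that Nf1 loss causes vascular tumors.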